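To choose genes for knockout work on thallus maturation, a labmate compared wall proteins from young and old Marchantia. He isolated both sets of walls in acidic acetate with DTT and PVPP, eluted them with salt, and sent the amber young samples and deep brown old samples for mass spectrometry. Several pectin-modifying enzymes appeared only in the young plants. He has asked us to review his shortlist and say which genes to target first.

Repeat both preparations with 10 mM TCEP, 20 mM DTT and about 1% PVPP in the buffer before selecting any genes. Add the reductants just ahead of tissue disruption, correct the pH to 4.6, and treat both ages identically.

The shortlist depends on proteins being absent from the darkest samples. Oxidized phenolics can bind proteins and interfere with their recovery and detection, so those absences may have arisen at the bench. DTT does not hold back this browning by itself, while TCEP remains a working reductant under acidic conditions. Fresh plants are necessary because gel filtration will not decolorize the stored extracts. Nor would an unremarkable total phenolic value vindicate them, since Marchantia darkens at levels other plants tolerate.

He should collect around 4 g of young and 35–40 g of old tissue per replicate, as older thalli yield much less even when protected. Light brown extracts and reproducible gel bands would justify another run. Whether TCEP restores any particular identification is unknown, so he should see which age differences persist and choose his knockouts from those.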